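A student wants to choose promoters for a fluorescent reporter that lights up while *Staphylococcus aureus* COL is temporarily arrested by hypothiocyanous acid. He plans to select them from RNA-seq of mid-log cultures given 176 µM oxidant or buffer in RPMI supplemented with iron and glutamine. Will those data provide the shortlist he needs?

**What must be true of the sampled cells?**
They must be arrested. In this RPMI, even 250 µM causes no notable delay, so any induced genes would describe cells that kept growing.

**Which change matters most?**
He needs LB, where about 135–250 µM arrests growth for one to two hours before it resumes normally.

**How should he obtain his candidates?**
He should split three independent LB cultures at an OD540 of 0.5, add 176 µM fresh oxidant or buffer, and harvest at 30 minutes. After confirming arrest, undiminished viable counts and *merA* induction, he should shortlist promoters from those samples.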